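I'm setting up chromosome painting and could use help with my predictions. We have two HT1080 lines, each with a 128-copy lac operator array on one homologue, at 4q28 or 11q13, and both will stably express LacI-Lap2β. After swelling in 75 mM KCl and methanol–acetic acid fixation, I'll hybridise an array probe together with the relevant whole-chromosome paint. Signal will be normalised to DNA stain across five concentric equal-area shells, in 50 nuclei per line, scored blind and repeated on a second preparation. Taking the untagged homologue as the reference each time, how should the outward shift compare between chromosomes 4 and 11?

I first wonder whether shell analysis suits these cells. It grew out of work on near-diploid human cells with fairly regular nuclei, and it relies on radial order surviving swelling and flattening. HT1080 nuclei are reasonably regular ovals, so that should hold. Projection makes some territories at the top or bottom look central, which will blunt the shifts, but both homologues undergo the same treatment and I see little reason for the ranking to reverse.

The method also assumes that the paint identifies comparable homologues. HT1080 is a tumour line, so rearrangements or extra copies could spoil that comparison. It is broadly near-diploid, however, and a painted metaphase spread will show whether either reference is substantially altered.

That leaves the starting positions. Chromosome 4 is large and gene-poor and already tends to lie near the edge, leaving little room to move outward. Chromosome 11 is richer in genes, especially at 11q13, and usually sits further in.

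I therefore expect a larger outward shift for chromosome 11, with tagged signal moving from the inner and middle shells into the outer two. Chromosome 4 should shift only modestly, even if it ends up equally or more peripheral. In both lines, the array should generally move more clearly than the whole territory.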